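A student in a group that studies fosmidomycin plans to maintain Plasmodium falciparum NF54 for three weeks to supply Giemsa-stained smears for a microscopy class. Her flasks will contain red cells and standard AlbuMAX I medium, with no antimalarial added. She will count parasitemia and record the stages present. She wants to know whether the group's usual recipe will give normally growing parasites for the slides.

**1. When does lipid salvage affect a result obtained with these parasites?**

It matters when fosmidomycin is blocking isoprenoid synthesis. The parasite's prenol kinase then provides a partial way around the block. For NF54 in 10% human plasma, removing the lipids lowers the IC50 by a factor of about three, and the kinase gives some protection in AlbuMAX I as well. Her colleagues must therefore fix their lipid source, lot and concentration when comparing potency between experiments.

**2. Which detail decides whether she needs similar precautions?**

Her flasks contain no drug. The parasites make their own isoprenoids and grow normally with or without salvage, so there is no inhibition for it to offset. Delipidated plasma, a prenol control or a kinase knockout would contribute nothing to her slides.

**3. How should she proceed?**

She should use the usual AlbuMAX I recipe, change the medium on schedule, and dilute with fresh red cells as parasitemia rises. When routine smears show the stages that the class needs, she should make the slides.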